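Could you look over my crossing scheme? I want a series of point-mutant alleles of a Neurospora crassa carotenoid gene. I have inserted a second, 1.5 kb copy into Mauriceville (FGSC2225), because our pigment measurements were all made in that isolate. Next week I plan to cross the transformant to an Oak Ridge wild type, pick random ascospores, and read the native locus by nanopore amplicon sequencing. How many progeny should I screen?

Most people would make that cross and simply pick more spores if mutants proved scarce. I would change the background first. Mauriceville is a natural rid mutant and is largely deficient in repeat-induced point mutation (RIP). RIP acts before the parental nuclei fuse, so you should not expect Oak Ridge to mutate the duplication for it.

1. Choose a host with intact rid and demonstrated RIP activity. Run a pilot cross if its competence is unknown.
2. Rebuild the duplication in that host.
3. Alternatively, cross your transformant to that host, keep progeny carrying both the duplication and functional rid, and cross those again. Look for alleles after this second cross.
4. Sequence a small batch for clustered C-to-T or G-to-A changes, excluding inherited polymorphisms, and use that yield to size the screen.

Mauriceville's defect may be partial, and its effect on engineered duplications is inferred from native repeats. You can check it by sequencing your locus in some first-cross progeny, but budget time for both crosses.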